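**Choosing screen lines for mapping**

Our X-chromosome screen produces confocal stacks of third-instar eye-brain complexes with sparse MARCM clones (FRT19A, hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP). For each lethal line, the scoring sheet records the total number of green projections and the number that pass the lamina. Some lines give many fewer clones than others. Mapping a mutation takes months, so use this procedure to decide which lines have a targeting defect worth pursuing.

1. **Remove Bolwig's nerve from every count before ranking.** Expect this larval optic nerve to be GFP-positive despite Tub-Gal80. It travels from near the mouth hooks across the disc and down the stalk to the larval optic neuropil. Counting it adds one false deep projection per hemisphere, which pushes clone-poor lines toward the top.
2. **Keep unshocked, full-genotype stacks beside you.** They should show that bundle alone. The pattern is thinly documented, so this also verifies it in our stocks.
3. **Require a green disc cell body for each scored axon.** The nerve has none there, so clone-free discs should contribute nothing.
4. **Establish cell identity with markers.** Senseless identifies R8, which normally passes the lamina. Ro-tau-lacZ identifies R2-R5 but also marks the nerve, so double labeling alone does not prove overshooting.
5. **Divide overshooting R2-R5 axons by all traced R2-R5 axons.** Map lines that clearly exceed identically scored wild-type clones, because a few such axons near the nerve reach the medulla even in normal animals.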